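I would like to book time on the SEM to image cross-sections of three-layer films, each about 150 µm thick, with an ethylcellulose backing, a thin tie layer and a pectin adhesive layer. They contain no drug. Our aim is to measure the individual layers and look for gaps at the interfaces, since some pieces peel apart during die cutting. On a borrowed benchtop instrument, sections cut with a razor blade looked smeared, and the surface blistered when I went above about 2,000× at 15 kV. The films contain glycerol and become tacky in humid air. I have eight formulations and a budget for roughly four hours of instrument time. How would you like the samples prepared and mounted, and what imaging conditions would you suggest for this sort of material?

Please bring freeze-fractured, dry samples, since your smearing and blistering suggest blade drag and beam damage.

1. Notch 5 mm strips, immerse them in liquid nitrogen for two minutes and snap them with cold forceps. Prepare two per formulation.
2. Warm them in a desiccator and leave them overnight, avoiding heat.
3. Mount them edge up on 90° stubs with carbon tape, protruding about 1 mm, and sputter with 5–10 nm of gold/palladium. Transport them over desiccant.
4. Start at 2–3 kV with low current, fast scans and secondary electrons. Use 500× for thickness and 2,000–5,000× for interfaces, focusing beside the area you want.

Allow about 25 minutes per formulation. Fracturing and vacuum can open gaps and shrink pectin, so check untreated edges optically, and include a piece that peeled for comparison.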